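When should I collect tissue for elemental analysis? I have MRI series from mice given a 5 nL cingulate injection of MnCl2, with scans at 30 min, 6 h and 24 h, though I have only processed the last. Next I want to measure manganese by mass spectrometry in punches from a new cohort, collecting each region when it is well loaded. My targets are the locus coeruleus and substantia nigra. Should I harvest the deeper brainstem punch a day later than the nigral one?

Your images reflect a brief pulse of manganese that reaches even the pons within a couple of hours, then washes out as its cortical source runs down. Waiting longer for the farther punch can therefore lose signal. Provisionally collect locus coeruleus at 6 h and nigra at 24 h, since nigra may keep receiving manganese via the striatum.

Support for this is limited, so process your earlier scans first. Calculate each region's percent gain over its normalized 30 min intensity, confirm that the injection faded, and rule out fourth-ventricle spillover. Choose the stronger time, remembering that it need not be the true peak.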